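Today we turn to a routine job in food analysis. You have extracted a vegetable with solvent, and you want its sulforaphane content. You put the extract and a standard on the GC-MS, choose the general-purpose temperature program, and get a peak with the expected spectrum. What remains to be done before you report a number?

You need to ask where this molecule spends its time, because heat converts it to 3-butenyl isothiocyanate. Most people respond by cooling the inlet and transfer line. Yet it passes through those in moments. An inlet at 225 degrees with a twenty-to-one split destroys less than one percent, and the transfer line can stay at 290.

It sits in the column for minutes, while your program keeps raising the temperature. So set the oven first. Bring it to 150 degrees Celsius, wait until all the sulforaphane has emerged, and only then go to 280.

How would you recognize trouble? Inject pure standard and follow mass 113 across the full scan run. A narrow, early signal points to the inlet. A low, wide hump leading up to sulforaphane, with the product's spectrum, points to the column. If you look only where the product normally elutes, you will miss it.

Our knowledge here is qualitative, and a quicker program might be acceptable. Test it against the hold, comparing both the hump and the response relative to an internal standard.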